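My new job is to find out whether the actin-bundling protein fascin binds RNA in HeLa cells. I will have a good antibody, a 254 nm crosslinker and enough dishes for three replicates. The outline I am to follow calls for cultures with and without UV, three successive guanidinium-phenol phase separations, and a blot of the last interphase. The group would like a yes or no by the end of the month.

What would a stronger band with UV tell me? Only that more fascin reached the interphase. Even β-tubulin does that without any detectable RNA on it, and extracting three times doesn't cure the problem. I need evidence that RNA is attached. RNA slows a protein in a gel, so cutting it off should send bound fascin back to its normal mass.

I want clean complexes first. Lithium chloride brings down less free protein than methanol, with no detectable loss of RNA, so I'll use that. I'll take 200 µL of interphase suspended in guanidinium-phenol, emulsify it with about 7% chloroform, and layer on four parts of 3.75 M lithium chloride in 50% isopropanol. Then I invert slowly, let it stand a minute, and repeat at least four times. I mustn't rush here, as fast mixing can cost half my RNA. Only then do I vortex, spin for five minutes at 14,000 × g, and wash with 95% methanol. After depleting DNA, I'll precipitate a second time.

No protease can touch this material before the test. I'll measure the RNA and split each sample equally. One half gets RNase Cocktail at 2 µL per 15 µg RNA, never less than 0.2 µL, and the other gets none. Both sit at 37 °C for two hours. The blot needs that pair, the matching unirradiated pair, and input lysate to show where fascin normally runs.

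I'll read the controls first. Nucleolin's normal-mass band should grow with RNase, while β-tubulin should be missing or level. Anything else means troubleshooting before I look at fascin. The blot won't tell me where any free protein comes from, but I don't need that for this job.

If RNase clearly boosts fascin's band, and only in the UV samples, I'll report binding. A flat or missing band isn't a firm no, since gels miss some real binders. In that case I'll report it as unproven and set up an independent in-cell assay.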